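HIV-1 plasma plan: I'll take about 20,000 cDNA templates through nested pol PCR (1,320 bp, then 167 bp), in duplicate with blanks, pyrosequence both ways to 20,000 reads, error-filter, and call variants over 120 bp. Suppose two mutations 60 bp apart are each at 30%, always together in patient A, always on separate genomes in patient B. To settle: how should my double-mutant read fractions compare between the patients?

Each of your reads spans both sites, so linkage survives unless the preparation scrambles it. The main candidate is PCR recombination. Your 20,000 templates can reach a plateau after roughly 25 doublings, and the nested round saturates sooner, allowing unfinished strands to prime on other variants. However, a switch matters only within the 60 bases between your mutations. That is under 5% of the outer product and takes the polymerase about a second or two to cross. I would roughly expect a few percent of molecules or fewer to switch there, including during reverse transcription.

If 2% switch to a random partner, A falls to about 29.6% and B rises to about 0.18%. Even 10% gives 27.9% against 0.9%. Both would approach the unlinked value of 9% only with almost complete scrambling.

Miscalls add little. A residual error of 0.1% per site, acting on B's 60% single mutants, creates at most about 0.06% double mutants.

You should see about 30% double mutants in A, or roughly 6,000 reads, and probably well under 1% in B, or some tens of reads. The patients will be clearly distinguishable, with B's trace representing technical background.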